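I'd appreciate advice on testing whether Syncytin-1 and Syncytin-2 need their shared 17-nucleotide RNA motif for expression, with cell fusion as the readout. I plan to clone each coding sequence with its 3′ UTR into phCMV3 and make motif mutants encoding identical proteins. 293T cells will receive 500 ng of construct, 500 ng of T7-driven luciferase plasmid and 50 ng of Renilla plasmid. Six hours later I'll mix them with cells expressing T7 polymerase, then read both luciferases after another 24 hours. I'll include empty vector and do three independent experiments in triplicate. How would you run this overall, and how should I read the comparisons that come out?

Follow the signal from the RNA onwards. It must be exported and translated, and the envelope must be cleaved, reach the surface and find its receptor. Your mutants encode identical proteins, so the later steps are matched within each pair. Syncytin-1 uses ASCT2, which 293T cells supply, whereas Syncytin-2 needs MFSD2A, which is scarce in many lines. That only defeats the comparison if wild type barely exceeds empty vector, in which case add MFSD2A to the target cells.

Next, the luciferase plasmid must meet T7 polymerase. Donors can fuse with each other, producing no light, and large syncytia transfer poorly. At six hours, though, little envelope has reached the surface, so few should be lost. Washing before mixing limits carryover of transfection complexes, and empty vector measures what remains.

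Finally, luciferase must reach the lysate. Heavily fused cells can detach or rupture, losing both enzymes. That could compress a difference, but is unlikely to erase a substantial one unless the monolayer is visibly disintegrating. Inspect the wells and raw Renilla values before trusting the ratios.

I would run it as planned, with equal donor and target numbers and a pilot wild-type DNA dilution to confirm that the signal responds to dose. Calculate firefly over Renilla, subtract empty vector, and compare each mutant with its own wild type, since differences between the syncytins also reflect their receptors. A drop supports the motif promoting functional expression, while residual fusion means it is not absolutely required. No change means it is dispensable for fusion in this construct, provided the assay is unsaturated. Fusion is not proportional to protein, so use an immunoblot to quantify the expression change.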